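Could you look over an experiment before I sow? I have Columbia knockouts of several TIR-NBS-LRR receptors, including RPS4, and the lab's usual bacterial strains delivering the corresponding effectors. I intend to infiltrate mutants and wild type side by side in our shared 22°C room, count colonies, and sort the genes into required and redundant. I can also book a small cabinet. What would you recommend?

Book the cabinet and set it to 24°C. That matters more than anything else here, because a gene can move between your two categories over just two degrees. Your rps4 line may look entirely resistant in the shared room, where Columbia's temperature-sensitive SNC1 helps stand in for it, yet lose all protection in the cabinet.

1. **Raise and infect the plants at the test temperature.** Measure RPS4 at 24°C, and try the other receptors at both 22°C and 24°C. You want a setting that weakens the backup while sparing wild-type resistance. For AvrRps4, 28°C is already too hot.

2. **Match the two spaces.** Track temperature at rosette level, and give both 70% humidity, eight-hour days and the same light intensity within 90–140 µmol photons/m²/s. If the room cannot match, run both temperatures consecutively in the cabinet.

3. **Add an empty-vector strain for every line.** Inoculate at four weeks with 5×10⁴ CFU/mL, and collect counts on days 0, 2 and 4.

4. **Subtract twice.** Average the log10 counts, then take empty vector minus effector to obtain protection. Next take wild-type protection minus mutant protection. That is the part of resistance that nothing else replaces at that temperature.

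5. **Let the controls guide you.** When mutant and wild type are both well protected to the same degree, go a little warmer. When wild type is unprotected, you have probably overheated the plants or the assay has failed. When a mutant suppresses even the empty-vector strain, it has raised basal defense. Reproduce any difference with fresh sowings.

6. **Use crosses to find what compensates.** Run wild type, each single mutant and the double at both settings, considering SNC1 as well as relatives such as RPS4B.

Treat 24°C as a starting point to verify yourself. It was worked out for RPS4 alone, other labs have had mixed outcomes, and some backups persist with warming. In your final table, put the accession and temperature next to every verdict.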